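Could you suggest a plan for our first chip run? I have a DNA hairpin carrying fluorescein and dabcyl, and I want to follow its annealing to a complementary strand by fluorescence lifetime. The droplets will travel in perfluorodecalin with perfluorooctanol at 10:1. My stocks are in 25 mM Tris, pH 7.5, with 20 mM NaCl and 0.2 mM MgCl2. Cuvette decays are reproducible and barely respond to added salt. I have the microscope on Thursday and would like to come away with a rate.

Your 20 mM NaCl is a concern in that oil. Low salt can distort a hairpin's decay in these droplets even when the cuvette shows no salt dependence, and you could mistake that distortion for annealing. Put 150 mM NaCl in every aqueous inlet, keeping your Tris and magnesium. Before mixing anything, check that the hairpin and the preannealed duplex each give the same decay on the chip as in a cuvette. That concentration rests on one hairpin system, so if they disagree, raise the salt in both formats until they converge.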